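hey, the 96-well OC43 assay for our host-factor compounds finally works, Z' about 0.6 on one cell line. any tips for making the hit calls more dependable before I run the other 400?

The biggest gain will come from a matched toxicity screen, because host-factor compounds often look antiviral just by making cells sick. Use uninfected cells with the same dose and timing, and count nuclei if you can, since metabolic inhibitors can distort ATP or MTT readings.

A Z' of 0.6 is plenty, so freeze the protocol and reserve one virus stock, one serum lot and cells within a narrow passage range. Run the 400 twice on separate days with different layouts, at 10 µM and ideally 1 µM too, which catches potent compounds that are toxic at the higher dose. Give each plate eight infected DMSO wells, eight uninfected wells and a couple with remdesivir, keeping DMSO constant at 0.5% or less. Letting freshly seeded plates sit at room temperature for 30 minutes reduces edge effects.

Set the rules beforehand. I'd normalize to each plate's controls, repeat plates with Z' below 0.5, and call hits at 50% inhibition or more in both runs with at least 80% viability. Retest those that pass only once. Avoid normalizing to the compound median, as a focused library may contain many actives.

Confirm hits from fresh stock with eight-point dose responses, looking for a selectivity index above about 10, then measure infectious yield and test a second cell type. Be wary of lipophilic amines, which often score through lysosomal effects or phospholipidosis.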